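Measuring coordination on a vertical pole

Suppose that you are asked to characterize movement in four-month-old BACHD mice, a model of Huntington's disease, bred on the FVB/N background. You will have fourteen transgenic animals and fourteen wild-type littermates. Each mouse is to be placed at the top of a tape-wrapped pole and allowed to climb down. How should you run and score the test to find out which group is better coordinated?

The usual approach treats the quickest descent as the best, but these mice can beat healthy littermates despite being impaired, so time alone could rank the groups backward. Results differ between labs, so establish the direction for your model, age and pole with two-sided tests. Film the descents, and score time, pauses, slips, slides and falls blind to genotype. Run the same animals on the rotarod. If the faster group makes more errors or falls off the rod earlier, time alone misleads. Credit speed as coordination only when errors and rotarod performance agree.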